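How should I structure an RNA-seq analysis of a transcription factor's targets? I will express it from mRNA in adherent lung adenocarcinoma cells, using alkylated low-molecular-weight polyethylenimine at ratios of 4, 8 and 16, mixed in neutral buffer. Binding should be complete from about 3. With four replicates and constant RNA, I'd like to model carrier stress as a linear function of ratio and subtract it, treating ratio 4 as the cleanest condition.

Best answer: That model takes the amount of carrier added as a measure of what the cells experience. The two can part company near the binding limit, where there may be too little carrier to keep loaded particles from gathering into clusters. Clusters probably sediment, bringing more of both carrier and cargo to the cells.

Ratio 4 could thus have the most transcription factor and also the most stress. A straight line would assign it the smallest correction, and injury genes would enter your list as targets that seem to follow the factor's abundance. Further replicates would only make that error more convincing.

For lipid-modified polycations, near-complete encapsulation and a zeta potential above +40 mV do not exclude this. A low ratio can aggregate and exceed much higher ones in both transfection and toxicity.

Before making libraries, measure diameter after your actual complexation time, ideally in medium too, and check viability at each ratio. If ratio 4 is micron-sized, prepare the same composition at about pH 5.4, with buffer-only and polymer-only controls. A fall in size with a recovery in viability would implicate aggregation, although pH may have other effects. Then drop the linear correction, and sequence one dispersed, well-tolerated ratio against a control mRNA in particles of matching ratio and size.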